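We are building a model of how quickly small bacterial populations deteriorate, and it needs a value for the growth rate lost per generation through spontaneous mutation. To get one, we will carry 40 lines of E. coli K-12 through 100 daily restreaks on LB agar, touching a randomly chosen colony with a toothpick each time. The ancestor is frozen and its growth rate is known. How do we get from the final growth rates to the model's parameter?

The cells of one colony live under different conditions. Those at the rim keep dividing, while those in the middle starve, so the rim is thought to favor fast growers and the middle good survivors.

Let a region hold a fraction w of the viable cells, and let a mutant have frequency p there. Its frequency in the colony is Σwp, summed over regions. A toothpick passes it on with the local probability p, giving an error of p − Σwp. If you always touch the same region, that error tends to keep its sign, however randomly you choose colonies. Center picking thus builds slower, hardier lines and inflates your parameter, while edge picking shrinks it.

The error vanishes when every viable cell is equally likely to be the founder, which dictates the procedure.

1. Mark each plate before inoculation, and take the isolated colony nearest the mark.
2. At a fixed age, lift all of it, rim included, avoiding its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain. Any drop now has the expected frequency Σwp.
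4. Plate promptly, at a dilution shown by a pilot to separate colonies.
5. Periodically plate dilutions to count viable cells per colony, N.

One cell becomes N in about log₂N doublings. After T transfers, with W the mean growth rate relative to the ancestor, the average loss per generation is (1 − W)/(T log₂N).

Faster mutants still gain before the colony is mixed. To allow for this, simulate T rounds of growth to N and a random founder, with and without mutations affecting growth. Compare mean fitness, variance among lines and the fraction beating the ancestor with your data. Several combinations of mutation rate and beneficial fraction may fit, so carry that range into your model and count mutations by sequencing.

The size of the positional error is poorly known, so you cannot simply subtract it from toothpick data afterward.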